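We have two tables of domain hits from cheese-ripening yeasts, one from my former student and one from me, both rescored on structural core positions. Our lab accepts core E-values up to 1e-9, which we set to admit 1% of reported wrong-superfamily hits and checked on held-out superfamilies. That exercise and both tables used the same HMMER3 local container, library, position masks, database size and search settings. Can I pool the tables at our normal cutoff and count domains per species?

Tables like yours arise when a search program aligns proteins to domain models and reports the matches that clear its filters. Rescoring then adds up the contributions from fold-critical positions and converts that sum to an E-value. How convincing the wrong matches look depends on the pipeline that selected and scored them.

This matters when HMMER2 glocal results are combined with HMMER3 local results, because HMMER3's reported false hits tend to look more significant and need a much stricter cutoff. A change of version, library, filters or reporting threshold also calls for fresh calibration. Your two tables, however, came from one pipeline, and it is the one on which you established your cutoff. You can pool them and use 1e-9.

1. Concatenate the tables, retaining the species, protein identifier, model, alignment coordinates and core E-value.
2. Remove duplicate records for any proteins that you and your student both searched.
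3. Keep the rows with core E ≤ 1e-9, whichever table they came from.
4. Resolve competing assignments by your normal rule, so that related models matching one stretch of a protein do not count as several domains. Retain separate repeats.
5. Count the accepted domains by family and species. State whether you are counting domain copies or proteins containing the domain, since repeats make those totals differ.
6. Record the container, library release, settings and cutoff with the results, along with the numbers of hits before and after filtering.

In your methods, describe the cutoff as admitting about 1% of reported wrong-superfamily hits in your reference set. That is a different quantity from the percentage of accepted yeast annotations that are wrong. Cite your existing held-out check as its validation, and proceed to the species comparison.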